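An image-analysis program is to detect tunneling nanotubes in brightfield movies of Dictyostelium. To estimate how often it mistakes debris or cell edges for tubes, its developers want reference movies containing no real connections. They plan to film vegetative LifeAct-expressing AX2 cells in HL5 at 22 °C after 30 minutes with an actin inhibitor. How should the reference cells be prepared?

Start with what the program counts:

detections = real tubes × sensitivity + false detections.

Detections equal false detections only when the first term vanishes. Since tubes are built on F-actin, latrunculin B looks like a way to arrange that. Yet at 10 µM it reversibly raises their frequency more than tenfold in these cells, leaving about a third of cells connected. The program would be penalized for finding real tubes.

Cytochalasin D at 50 µM leaves none detectable, so it supplies the needed reference. Verifying this against vehicle alone is weak, because a hundred untreated cells offer only about one tube to remove. Adding latrunculin B supplies many more.

The check therefore needs four conditions at equal DMSO: vehicle, 10 µM latrunculin B, 50 µM cytochalasin D and both. Score them by eye in live brightfield, since fixation damages tubes. Then wash out and look for normal shape and movement, as tolerance of this dose remains unconfirmed.

If latrunculin B leaves tubes, both cytochalasin D conditions lack them, and cells recover, film the reference movies in cytochalasin D.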